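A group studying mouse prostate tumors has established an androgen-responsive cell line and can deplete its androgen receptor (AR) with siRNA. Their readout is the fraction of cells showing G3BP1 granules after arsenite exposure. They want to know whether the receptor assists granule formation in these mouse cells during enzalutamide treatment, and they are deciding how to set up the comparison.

The usual 500 µM arsenite drives assembly regardless of AR, hiding its contribution. Let F(t) be the control fraction and d the knockdown delay. The gap is F(t) − F(t − d), which vanishes if strong stress eliminates d or both groups plateau.

It follows that stress must be mild and sampling early. Lower the threshold with 10 µM enzalutamide for 24 hours, then titrate controls to the least arsenite that works only in combination, starting near 20 µM. Measure the gap at 30 and 60 minutes, and check closure at 75. These values come from one human line, so verify them in mouse controls.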